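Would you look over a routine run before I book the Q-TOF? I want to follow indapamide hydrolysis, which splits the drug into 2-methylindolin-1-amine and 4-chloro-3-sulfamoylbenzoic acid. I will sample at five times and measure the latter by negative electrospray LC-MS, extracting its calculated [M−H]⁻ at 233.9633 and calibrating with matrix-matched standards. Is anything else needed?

Relying on one calculated mass is risky when the analysis can chemically alter its target, since the signal then moves outside the window. One of your products is a case in point. The amine, impurity C, appears in positive mode mainly as [M+H−2H]⁺ at 147.0917, possibly through source oxidation, leaving 149.1073 weak. Its main ion matches the protonated aminoindole degradant in formula, so identification depends on retention time.

That behaviour needs an easy route to losing two hydrogens, and the half you are measuring has none. Cleavage leaves the whole aminoindoline in the other product. Your acid's only ring is already aromatic, and it is detected as the ordinary deprotonated molecule. Book the instrument, extract 233.9633 in negative mode, and calibrate as you planned.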